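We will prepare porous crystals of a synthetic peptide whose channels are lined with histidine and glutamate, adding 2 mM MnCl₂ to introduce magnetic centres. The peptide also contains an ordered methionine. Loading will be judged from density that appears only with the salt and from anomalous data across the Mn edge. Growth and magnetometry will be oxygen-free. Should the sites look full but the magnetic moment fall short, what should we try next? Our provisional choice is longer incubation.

Review: Air oxidation of manganese would be most readers' first thought, but the exclusion of oxygen makes it unlikely.

I would question instead the step from "filled when we add it" to "filled with it". Sites offered a loosely binding guest probably also collect more tenacious ones from the background. Total occupancy then looks excellent, and an assay for the intended guest confirms its presence while missing its companions.

In proteins, sites made from these same side chains can take up unintended zinc when a manganese salt is added. I can only suspect this in a peptide solid, but it would fit your shortfall. Zinc supplies electron density and has no unpaired electrons, while the remaining manganese still gives an edge jump. You would overestimate loading, and might blame magnetic coupling or spend weeks incubating crystals that have no vacancies.

Before changing the growth time, test whether these salt-dependent sites hold a mixture, possibly with more zinc than manganese. Your Mn-edge result cannot exclude that. Obtain emission spectra at around 12 keV from loaded and unloaded crystals. Next, keeping the dose low, collect from one loaded crystal at 6.50 and 6.60 keV and at 9.60 and 9.70 keV, with a similar pair for any other metal in the spectra. Use the methionine sulfur to put the channel peaks on a common scale. A step up across the second pair would place zinc in the channels, and the expected moment should then be recalculated from the approximate manganese fraction. Pursue other explanations first only if good data show no competitor's step.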